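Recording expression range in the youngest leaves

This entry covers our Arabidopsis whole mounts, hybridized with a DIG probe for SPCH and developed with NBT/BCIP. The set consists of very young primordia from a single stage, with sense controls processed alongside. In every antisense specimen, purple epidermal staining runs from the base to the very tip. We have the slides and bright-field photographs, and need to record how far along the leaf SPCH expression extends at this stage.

1. Score the extent directly from the existing stain, because it already reaches the tip. Colour development misleads when an unstained region is taken to mark the end of expression. Scattered SPCH cells can go unseen there, and placing the boundary then calls for tyramide fluorescence and confocal imaging of cleared tissue. These specimens have no such region, so a more sensitive method could not lengthen the domain.

2. Inspect the sense controls from the same run. The conclusion rests on positive staining, so the colour must depend on the antisense probe. Controls developed for the same time should be blank, including at the tip and cut edge.

3. Focus through each specimen on its slide. Check that the precipitate lies within the tissue, since surface debris and folds can look like signal in a photograph. Set aside torn primordia, whose full length cannot be known.

4. Measure along the midline from the base to the tip using a calibrated scale. Use the same basal landmark throughout so that specimens can be compared.

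5. Measure the distance to the farthest specific staining and divide it by primordium length. This removes differences in size, and staining at the tip gives a value of one. Keep the absolute length beside each ratio, because the result applies only to the sizes sampled.

6. Report that SPCH transcript is detected along the full length at this stage. State the detection method and number of specimens, and show an antisense image beside its control so that readers can judge the background.

7. Keep the statement at the level of the region. A continuous purple field does not show that every cell expresses the gene. Cell identity is not needed for this record, so archive the images and close the entry without further hybridization.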